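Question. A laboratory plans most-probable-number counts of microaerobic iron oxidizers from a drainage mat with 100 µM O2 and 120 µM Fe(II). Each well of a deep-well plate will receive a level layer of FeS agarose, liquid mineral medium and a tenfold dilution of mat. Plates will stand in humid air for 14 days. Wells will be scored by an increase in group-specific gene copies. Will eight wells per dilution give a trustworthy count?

Model answer. Abiotic rust often raises fears of false positives, but scoring by gene copies avoids that problem.

The count assumes that a viable cell can multiply wherever it ends up, yet these cells are unsupported in a column whose chemistry changes with depth. Organisms that precipitate minerals tend to accumulate at the bottom of such a column, and if the bottom is hostile, they may stall soon after starting to grow.

In tubes, iron oxidizers probably sink with their oxides onto FeS, where there is hardly any oxygen. Deep wells have the same arrangement, so the effect should be suspected there too. Wells receiving only a few cells could score negative, making the count too low. Further replicates would only narrow the confidence interval around that underestimate.

The wells should therefore be tested with an FeS-free shelf before replication is settled. Set a base of plain 0.5% agarose medium, tilt the plate about 45°, and set FeS agarose on one side of each well, leaving part of the base uncovered. Use liquid matched to the drain's Na, K, Mg and Ca, initially under air. Tube proportions may not scale down, so measure shelf O2 and Fe(II) in uninoculated wells over two weeks, varying plug size and liquid depth to approach field values. Then run the same dilutions in both designs, which should give higher counts with shelves if settling matters. Eight wells per dilution is a reasonable start once the cells' resting place has the right chemistry.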